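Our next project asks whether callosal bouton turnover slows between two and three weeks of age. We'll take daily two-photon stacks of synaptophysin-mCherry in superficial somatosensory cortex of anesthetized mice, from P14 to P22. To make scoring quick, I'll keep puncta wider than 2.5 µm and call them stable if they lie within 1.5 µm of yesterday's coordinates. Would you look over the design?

Test that 1.5 µm rule first. Even among large puncta, expect around one in ten to move within five minutes, and any that relocate beyond your radius will read as a loss plus a gain. Movers also travel less by three weeks, so declining movement could resemble the slowing turnover you're looking for.

At both P14 and P22, collect half-hour movies with 1 µm z-steps and 30 seconds between stacks. Run your exact size cutoff and radius on the two end stacks. Repair registration or detection if neighbors drift together or blink. Then use 3D tracking to see which remaining gains and losses are moves, splits or merges. If these are negligible at both ages, confirm that over several hours before proceeding with daily matching.

Otherwise, count puncta in an unchanging volume with fixed settings, starting with a 0.5–5 µm size range. Leave out sessions with regrown bone or altered mean punctum intensity. Average count/volume in three-day bins, plot every field, and report 100 × (later − earlier)/earlier as the net density change with age.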